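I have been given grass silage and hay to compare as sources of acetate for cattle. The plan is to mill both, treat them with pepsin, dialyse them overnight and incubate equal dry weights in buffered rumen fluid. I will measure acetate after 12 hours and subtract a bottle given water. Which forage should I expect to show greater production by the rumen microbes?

The calculation assigns a whole difference to one activity. Whenever a second source feeds the same reading and is missing from the blank, the named source looks bigger than it is. I recall that ranking secreted peptides by RNA reads can fail like this: for reasons nobody knows, some genes have most of their reads outside the coding region, which promotes peptides that are barely made.

My irrelevant reads would be acetate that predates the incubation, and silage has already been fermented once. Dialysis ought to remove it, but food digests used in stool cultures can keep acids even after repeated water changes. I suspect, without knowing, that these forages could too. If so, silage would look better than it deserves, and I cannot predict the true winner.

Each forage needs a measured starting point. I will sample all bottles, including the water control, as soon as the rumen fluid is mixed in, and centrifuge and freeze the samples promptly. I will also assay uninoculated digest, whose acetate concentration times its volume fraction should explain any initial excess. Then I will compare the forages on their 12-hour changes, each corrected by the change in the control.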